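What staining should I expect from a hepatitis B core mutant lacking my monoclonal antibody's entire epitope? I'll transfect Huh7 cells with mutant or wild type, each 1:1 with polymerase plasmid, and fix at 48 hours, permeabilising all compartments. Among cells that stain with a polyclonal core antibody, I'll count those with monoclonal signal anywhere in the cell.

**Best answer:** Most people would worry that a blank means failed expression, but your polyclonal stain restricts the count to cells containing core.

More interesting is the large helping of a partner protein, since unnatural abundance can shift where things sit and blur differences between variants. Plentiful polymerase tends to hold core in the cytoplasm, which is why localisation experiments start with it below one-fifth of the core plasmid's mass.

That shift may well happen in your cells. To mislead you, though, it needs a score that depends on compartment, and yours accepts signal anywhere. Moving a protein cannot restore a deleted epitope. Expect monoclonal staining with wild type and only background with the mutant, and run the 1:1 transfection as planned.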